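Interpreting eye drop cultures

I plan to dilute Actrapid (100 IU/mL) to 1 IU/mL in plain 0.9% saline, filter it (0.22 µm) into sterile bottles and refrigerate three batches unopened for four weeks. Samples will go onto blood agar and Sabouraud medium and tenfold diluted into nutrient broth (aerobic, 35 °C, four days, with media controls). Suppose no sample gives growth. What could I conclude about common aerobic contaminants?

Let's start with whether anything in the drops could stop a live contaminant from growing. Actrapid contains metacresol at about 3 mg/mL, so we might worry about carrying preservative into the cultures. Our hundredfold dilution leaves 30 µg/mL in the bottle, and the broth takes that to 3 µg/mL. Inhibition generally needs roughly hundreds to thousands of µg/mL, so we are far below it in broth, and on agar the small dose diffuses away. Preservative masking is therefore unlikely. The same arithmetic tells us that the drops are effectively unpreserved.

Next we ask what our cultures can see. Four days at 35 °C on these media suits staphylococci, Pseudomonas, enteric rods, Bacillus and common Candida. Slow moulds and organisms that prefer the cold are less well covered, but that does little to weaken a claim about common aerobes. Volume sets our sensitivity: if we culture 1 mL, we have about a 95% chance of catching organisms present at three culturable cells per mL. We could miss a stray survivor, but hardly a substantial population.

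Provided the media controls behave, we can conclude that the sampled bottles from all three batches contained no detectable common aerobic bacteria or readily growing yeasts after four weeks refrigerated and unopened. We should report that as a real negative, stating the volume cultured and the incubation conditions. It is narrower than a pharmacopoeial sterility claim, and it applies only until the bottles are opened.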